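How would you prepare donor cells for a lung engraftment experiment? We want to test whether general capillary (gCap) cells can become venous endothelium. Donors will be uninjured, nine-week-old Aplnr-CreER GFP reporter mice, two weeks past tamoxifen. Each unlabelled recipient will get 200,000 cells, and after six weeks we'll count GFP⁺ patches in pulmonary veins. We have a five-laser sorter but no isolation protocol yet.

Any claim that one thing turns into another depends on the second being absent at the start. If your marker covers a little of both, the ones that were there all along will later look like converts. Growth makes this worse, because a few founders can leave many descendants.

In your experiment, donor venous cells that already carry GFP could settle in veins and multiply. You would overestimate gCap plasticity, or find it where there is none.

Such donors exist in this line. Although most Aplnr-CreER-labelled cells are gCap, about 4% in sections are venous or arterial. Imaging may overlook tiny vessels and sort purity hasn't been measured, so CD31⁺ GFP⁺ means gCap-enriched, and you can't assume 96% purity.

Begin with live singlets that are CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺. Then test CD157 for removing venous cells and high Kit for selecting gCap cells, drawing both boundaries from fluorescence-minus-one controls. ACKR1 or P-selectin exclusion won't substitute, since those veins are largely GFP-negative already.

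The new gates are only candidates, so pilot-sort the parent, the CD157⁻ Kit-high fraction and the rejects. Look for loss of Slc6a2, Amigo2 and Gja5 from the fraction you'd inject. Finding Gpihbp1 there settles nothing, as labelled venules share it. Before transplanting, profile that fraction at single-cell resolution to estimate how many venous cells remain in each dose.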